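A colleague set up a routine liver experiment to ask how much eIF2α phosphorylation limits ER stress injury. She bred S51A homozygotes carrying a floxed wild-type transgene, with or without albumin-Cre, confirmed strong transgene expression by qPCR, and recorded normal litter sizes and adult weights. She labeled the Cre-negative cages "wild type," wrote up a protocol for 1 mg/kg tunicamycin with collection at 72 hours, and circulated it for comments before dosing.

The cage label is the main problem. These mice still make competing S51A protein, and even a large excess of mRNA can add little wild-type protein. A normally sublethal dose may kill them before 72 hours, only somewhat later than their Cre-positive littermates. That comparison would understate the protection from phosphorylation.

She should breed heterozygous carriers too, with and without Cre, and make the Cre-negative heterozygous littermates her controls. Rescued homozygotes belong in a separate, possibly impaired group.

A liver blot will give R, total eIF2α relative to mice without the transgene. The wild-type share is approximately (R − 1)/R, provided mutant protein is unchanged. No protective threshold is known, and transgenic lines may differ, so she also needs a pilot.

It should cover all four genotypes for the whole period, with frequent monitoring and humane endpoints, and measure phospho-eIF2α, CHOP, ALT, AST, TUNEL, and cleaved caspase-3. Collection at 24 hours or earlier is a sensible starting point, while later sampling calls for piloting a lower dose. Only matching signaling, injury, and survival would justify using rescued homozygotes as controls.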